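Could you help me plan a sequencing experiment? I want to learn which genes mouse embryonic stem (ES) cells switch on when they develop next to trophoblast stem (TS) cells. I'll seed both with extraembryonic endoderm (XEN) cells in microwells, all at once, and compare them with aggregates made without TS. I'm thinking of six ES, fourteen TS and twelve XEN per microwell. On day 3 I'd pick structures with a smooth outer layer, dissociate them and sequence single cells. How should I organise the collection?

Settle the seeding before you collect anything. With twelve XEN per microwell, the endoderm may wrap the ES cluster completely and keep TS off it. Those structures can still have a smooth coat, and dissociation destroys the evidence. You could end up sequencing ES cells that had no TS neighbour and underestimating the response.

Start with four to five XEN, five to six ES and about fourteen TS per microwell. For 1,200 microwells, that means 5,000–6,000 XEN, 6,000–7,000 ES and 15,000–19,000 TS cells. Use the same XEN and ES numbers in your controls.

Next, test your own lines, because the effect varies from one laboratory to another. Seed five and ten XEN per microwell in parallel, holding ES and TS fixed, in three repeats. Fix samples on days 1 and 3, and stain for Oct4 (ES), Tfap2c (TS) and Gata4 (XEN). At each time, score about 100 structures per dose for excluded TS, complete coats and correct form. By day 3, correct means one ES compartment touching one TS compartment within a shared XEN monolayer.

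If ten consistently excludes more TS, use five, and try intermediate doses if day 3 coats have gaps. Otherwise, move to ten only if it reliably yields more correct structures. This tells you whether dose matters, without revealing the mechanism.

Is the lower dose sure to work? No. It usually covers both compartments, but it may not be optimal, and the dose at which exclusion becomes common is unsettled. Even with little XEN, only about one wild-type structure in seven forms correctly, mostly because ES or TS ends up in several compartments.

Plan, then, to seed at least seven times as many microwells as you need structures. Use the low dose unless your pilot favours more, and confirm ES–TS contact by live imaging of labelled cells before you dissociate each structure.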